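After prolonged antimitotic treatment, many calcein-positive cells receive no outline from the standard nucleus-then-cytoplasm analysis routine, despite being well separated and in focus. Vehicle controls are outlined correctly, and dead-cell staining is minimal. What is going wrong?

Most likely the routine is rejecting abnormal nuclei. Cells that slip out of prolonged mitotic arrest often have giant, lobed or multiple small nuclei, which fall outside size and shape limits tuned on controls. Without an accepted nucleus as a seed, no cytoplasm is outlined.

Overlay the nuclear masks, including rejected objects, on the raw DNA channel for about 20 missed cells. Their appearance should identify the fix:

1. If nuclei are large or lobed, raise the maximum diameter two- to threefold and remove roundness filters.
2. If there are clusters of micronuclei, lower the minimum size and merge neighbouring fragments into one seed, so each cell is counted once.
3. If cells are rounded with condensed chromosomes, they are probably still arrested. Relax any filter that discards small, bright objects as debris.
4. If nuclei are faint, lower the threshold or use an adaptive one, since bright mitotic chromatin can push up an automatic cutoff.
5. If no nucleus is visible in any plane, tuning won't help. Some drugs can leave cells without nuclear signal, and dead-cell dyes may not flag them. The DNA may still be there, so fix and check with another DNA dye.

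Should nuclei be undetectable or tuning prove fragile, segment directly on calcein, by thresholding or with Cellpose, then assign nuclear objects to their parent cells, keeping cells that have none. With well-separated cells, this is often the better routine anyway.

Validate against manual counts of cell bodies in vehicle and treated wells, then rerun everything with the same settings. The existing results will overstate cell loss, and the fractions with abnormal or undetectable nuclei are worth reporting separately.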